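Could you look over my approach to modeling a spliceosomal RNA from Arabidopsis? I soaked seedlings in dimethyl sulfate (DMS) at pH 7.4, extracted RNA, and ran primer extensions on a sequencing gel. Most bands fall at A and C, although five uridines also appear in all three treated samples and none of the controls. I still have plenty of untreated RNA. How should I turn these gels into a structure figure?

Keep those five uridines in the figure, because they may be pseudouridines. This modified base sequences as U but appears to react more readily with DMS. Masking the bands would lose that clue, and drawing a special fold around them would overstate it. The connection is thinly documented and labs disagree, so test it in your seedlings.

1. Fold using A and C, marking G and U as missing only in the software input.
2. Treat about 30 micrograms of your untreated RNA with the carbodiimide CMCT at 0.17 M in denaturing urea-bicine-EDTA buffer, near pH 9, for 10 minutes at 37 °C.
3. Precipitate it, then incubate for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Adducts leave ordinary U and G but persist on pseudouridine.
4. Repeat the primer extension beside a sample lacking CMCT, leaving strong natural stops unassigned.

Label sites positive with both reagents as probable accessible pseudouridines. Those responding only to DMS may be ordinary uridines in unusual surroundings. Until you have tested them, give both explanations in the legend.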